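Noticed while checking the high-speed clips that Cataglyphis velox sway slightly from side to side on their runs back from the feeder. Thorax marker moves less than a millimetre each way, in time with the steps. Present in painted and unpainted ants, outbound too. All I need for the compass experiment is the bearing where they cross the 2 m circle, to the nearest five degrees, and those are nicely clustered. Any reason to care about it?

No, that's normal walking. Ants step with alternating tripods of legs, which shifts the body slightly from side to side with each stride. Seeing it in unpainted and outbound ants fits that, and a millimetre at 2 m is only about 0.03°, far below your five-degree resolution. Carry on scoring the crossings as you are.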